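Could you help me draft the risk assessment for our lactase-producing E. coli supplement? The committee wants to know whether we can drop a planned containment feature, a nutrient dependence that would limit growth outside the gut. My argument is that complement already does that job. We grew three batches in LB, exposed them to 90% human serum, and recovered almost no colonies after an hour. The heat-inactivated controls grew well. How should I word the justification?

Keep the containment feature for now, because your argument covers only LB-grown cells. E. coli killed after LB can multiply in serum after minimal medium, which limited mouse evidence suggests is closer to the gut state.

Repeat the assay with parallel LB and M9 cultures, using 0.4% glucose and no rich supplements. If possible, add bacteria washed from fresh feces of monocolonized mice, without regrowth. Divide final by starting CFU for each preparation, and write the assessment around the highest ratio. If it reaches one, you cannot claim that complement clears the strain.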